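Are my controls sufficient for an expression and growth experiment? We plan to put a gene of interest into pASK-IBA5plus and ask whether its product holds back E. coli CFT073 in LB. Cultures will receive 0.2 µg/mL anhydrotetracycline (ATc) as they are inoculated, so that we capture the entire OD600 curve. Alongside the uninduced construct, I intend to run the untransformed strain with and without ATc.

**Best answer:** You need an empty-vector control and, above all, a later induction.

Your untransformed cells will suggest that the inducer is harmless, because this dose does not significantly change their growth. Give those cells empty pASK-IBA5plus, however, and ATc at inoculation slows them in LB. The same goes for pASK-IBA3plus. Why the combination does this is unsettled, but it means that all your controls could look perfect while an innocuous gene appears inhibitory.

Waiting until OD600 0.5 avoids any measurable slowing of the empty-vector strain and still leaves time to see a strong inhibitor stop growth. I would arrange the day like this:

1. Pick three separate colonies apiece of the construct strain, the empty pASK-IBA5plus strain and the untransformed host.
2. Grow all nine cultures in inducer-free LB, monitoring their density.
3. When a culture hits OD600 0.5, divide it between two flasks and give one of them 0.2 µg/mL ATc. You will end up with eighteen flasks.
4. Keep reading OD600 until the controls level off.
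5. Overlay the empty-vector curves with and without ATc, and make sure they agree.
6. Plot the induced construct against the empty vector induced at the same density. If the construct consistently stalls while that control keeps growing, attribute the inhibition to the insert.

You do give up the full induced curve. With only a few doublings left, a subtle or delayed effect may not show, and neither may a small remaining burden from the vector. If a longer exposure becomes important, first grow the empty-vector strain in your normal medium and antibiotic, with and without ATc added at the earlier point you have in mind. Overlapping curves would justify that timing.

Induction at inoculation is already known to slow your particular host and vector, so add the empty vector to the design and hold the ATc until OD600 0.5.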